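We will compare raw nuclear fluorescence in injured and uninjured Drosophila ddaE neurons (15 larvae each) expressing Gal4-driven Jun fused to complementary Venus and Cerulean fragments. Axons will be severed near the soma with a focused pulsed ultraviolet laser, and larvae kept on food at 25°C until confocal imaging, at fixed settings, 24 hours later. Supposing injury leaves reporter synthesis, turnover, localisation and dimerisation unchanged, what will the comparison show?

With synthesis, turnover, localisation and dimerisation fixed, the amount of complemented reporter in the nucleus should be the same, so a difference would have to come from its brightness or from how well you collect the light.

The ultraviolet laser could bleach reporter as well as cut the axon, especially so near the soma. Complemented fragments are essentially locked together, so a bleached complex would stay dark until replaced. However, the damaging intensity is confined to a small focus on the axon, while your reporter is mostly in the nucleus. To matter, stray light would have to bleach a substantial part of that pool, and the loss would have to survive a day of continued synthesis and maturation. That is unlikely with a properly aimed cut.

Injury could also change the fluorophore's surroundings, since Venus-derived fluorophores can dim with acidification. But the ionic disturbance is greatest just after cutting, the membrane reseals long before you image, and this quenching is reversible. You would need a sustained nuclear pH shift at 24 hours, which is unlikely in a surviving, regenerating neuron.

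Finally, the pulse can damage overlying epidermis and cuticle, leaving autofluorescence or a melanised spot that absorbs light. Raw intensity would be sensitive to that if it covered the nucleus, but a clean cut leaves a small lesion to one side, and a large scar would be visible. Food, temperature and mounting for imaging are shared by both groups, so they give no evident reason for a difference.

I would expect essentially the same nuclear fluorescence in injured and uninjured neurons, with overlapping distributions reflecting ordinary variation in Gal4 expression and imaging depth. Under your assumptions, axotomy should produce neither a systematic rise nor a systematic fall at 24 hours.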